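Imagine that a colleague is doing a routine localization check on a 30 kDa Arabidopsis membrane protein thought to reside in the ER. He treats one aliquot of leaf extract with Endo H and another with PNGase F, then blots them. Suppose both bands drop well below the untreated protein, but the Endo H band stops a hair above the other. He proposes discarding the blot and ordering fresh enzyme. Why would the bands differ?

A gap like this does not by itself mean that the digest failed. A small membrane protein fully cut by Endo H can run slightly above its PNGase F product. The evidence is scant and comes from the fly rhodopsin Rh1, so for a plant protein this is a possibility to check.

What the enzymes do is established. Endo H leaves one GlcNAc at each site, whereas PNGase F removes the entire glycan and turns the attachment asparagine into aspartate. Which difference moves the band is unsettled. The leftover sugar is the likelier cause, but the extra charge could produce part or all of the offset.

To check his gap, he should denature fresh extract and digest portions to completion with each enzyme, adding nonionic detergent before PNGase F to relieve inhibition by SDS. A longer incubation with more enzyme will help show whether the bands have reached their final positions. He should then match the final buffers, stop the reactions and blend some of each. Untreated extract, each digest and the blend belong in adjacent lanes, in duplicate. A reproducible doublet in the blend shows that his gel really separates the products, although it does not say why. One band would give him no grounds for interpreting the original offset.

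If he later wants to claim that some form of the protein lacks sugar altogether, he will need that doublet first. He would run the form beside both references and confirm that it matches the PNGase F product and shifts with neither enzyme. Glutamine and aspartate substitutions at the glycosylated asparagine would help separate sugar from charge, and an unresolved or important case would call for mass spectrometry.

His present question depends only on the large Endo H shift. He should keep the blot, count both products as deglycosylated and score the protein as Endo H-sensitive, consistent with ER residence.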